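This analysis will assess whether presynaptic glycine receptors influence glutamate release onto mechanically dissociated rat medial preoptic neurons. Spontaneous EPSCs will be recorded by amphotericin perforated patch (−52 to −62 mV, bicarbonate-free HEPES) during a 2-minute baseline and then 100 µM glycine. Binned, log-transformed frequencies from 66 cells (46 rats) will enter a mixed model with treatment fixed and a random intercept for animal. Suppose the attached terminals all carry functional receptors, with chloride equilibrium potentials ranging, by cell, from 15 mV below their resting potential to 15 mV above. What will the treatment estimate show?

Start at the terminal, where glycine opens chloride channels. Without bicarbonate, the membrane moves toward the chloride equilibrium potential. Terminals with that potential above rest will depolarize, admit more calcium and generally release more glutamate. Those below rest will hyperpolarize and tend to release less, and those near rest will change little. Your pipette doesn't equalize these gradients, because the boutons are separate compartments.

Next, each release event has to be detected. Glycine will also open receptors on the recorded neuron, adding noise and shunting that can hide small EPSCs. This could bias frequency downward, especially during the peak current, so check amplitudes and use a threshold that works in both periods. It is unlikely to erase large increases.

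The biggest loss comes when the counts enter the model. A single treatment coefficient averages the log changes, so a doubling in one cell and a halving in another cancel exactly. Your animal intercept accommodates different baseline rates but cannot represent different responses. With gradients spanning both sides of rest, this cancellation is a central problem. It needn't be exact, since calcium entry rises steeply with depolarization and calcium-independent release limits the decreases. Treating bins from one cell as independent could also make a small remainder look convincing.

I would expect an estimate near zero or modestly positive, greatly understating the effects in individual cells even though every terminal has functional receptors. A null coefficient would therefore not show that the receptors lack influence. Add cells nested within animals, with a random treatment slope by cell, preferably in a count model that handles empty bins. Then test whether response variation exceeds that in sham applications, and report increases and decreases separately. Reproducibility on a second application and block by strychnine would support real effects in both directions.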